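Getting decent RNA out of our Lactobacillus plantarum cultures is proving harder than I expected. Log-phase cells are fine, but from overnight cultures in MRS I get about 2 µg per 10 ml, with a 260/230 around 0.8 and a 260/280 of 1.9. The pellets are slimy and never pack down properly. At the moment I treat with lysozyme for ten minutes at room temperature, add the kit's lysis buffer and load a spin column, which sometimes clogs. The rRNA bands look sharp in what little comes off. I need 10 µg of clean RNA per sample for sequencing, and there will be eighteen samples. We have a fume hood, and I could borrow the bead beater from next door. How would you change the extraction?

Borrow the bead beater and extract with TRIzol before using the column. Stationary cells resist brief lysozyme treatment, and the slime is almost certainly exopolysaccharide, which clogs columns and, along with retained guanidine, lowers 260/230.

Spin 10 ml at 10,000–12,000 g for ten minutes at 4°C, then wash once quickly in ice-cold PBS to shed slime. Resuspend in 2 ml TRIzol and divide between two screw-cap tubes containing 0.1 mm beads. Beat three times for 40 seconds, cooling on ice between rounds, and spin out the debris.

In the hood, add 0.2 ml chloroform per ml of supernatant, shake and spin for fifteen minutes in the cold. Mix the aqueous phase with an equal volume of 70% ethanol and load your column. Include DNase, an extra wash and a dry spin.

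If it still clogs, precipitate the aqueous phase with 0.25 ml isopropanol plus 0.25 ml of 0.8 M sodium citrate and 1.2 M NaCl per ml of TRIzol, which leaves much of the polysaccharide dissolved. If it flows freely but yields little, beat longer or pool two preparations, as stationary cells contain less RNA.

Try two spare cultures first, aiming for 10 µg, sharp bands and a 260/230 above 1.8. Then snap-freeze all eighteen pellets and extract in batches of six, mixing conditions within each.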